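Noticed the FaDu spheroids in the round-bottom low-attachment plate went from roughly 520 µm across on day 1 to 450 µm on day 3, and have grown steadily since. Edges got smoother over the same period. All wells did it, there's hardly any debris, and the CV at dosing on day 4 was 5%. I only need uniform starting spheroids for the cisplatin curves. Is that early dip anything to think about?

No, that dip is normal compaction. Over the first few days, a loose aggregate tightens as the cells form cadherin junctions and squeeze out the gaps, so the diameter falls even though the cells are healthy. Smoother edges, little debris and steady growth afterwards all fit, and a 5% CV is a good starting point for cisplatin curves.

Keep the same seeding density and day 4 dosing, since compaction has finished by then. If you follow growth by imaging, normalise each spheroid to its own day 4 size, because the day 1 measurement includes empty space.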